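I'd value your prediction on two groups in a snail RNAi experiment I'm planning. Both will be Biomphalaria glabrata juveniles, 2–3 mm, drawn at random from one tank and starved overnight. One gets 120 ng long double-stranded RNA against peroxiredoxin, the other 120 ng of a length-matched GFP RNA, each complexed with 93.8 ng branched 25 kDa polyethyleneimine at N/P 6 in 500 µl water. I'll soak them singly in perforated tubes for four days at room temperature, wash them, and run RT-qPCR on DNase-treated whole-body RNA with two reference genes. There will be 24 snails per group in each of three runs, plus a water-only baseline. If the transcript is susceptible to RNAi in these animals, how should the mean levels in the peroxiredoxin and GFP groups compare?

The first consideration is whether the carrier could kill enough snails to leave a selected sample. Polyethyleneimine damages membranes, but 93.8 ng in 500 µl is about 0.19 µg/ml, whereas toxicity in cultured cells typically appears at roughly 5–20 µg/ml. Four days is a long exposure, but some polymer is bound to RNA, more will adsorb to mucus and plastic, and none is replenished. Toxicity would need to be tens of times greater than expected, and both groups receive the same dose. Substantial survivor bias is therefore unlikely, and the water baseline will reveal any induction of peroxiredoxin by carrier stress.

The RNA could also run out before acting. Assuming roughly 500 base pairs, 120 ng is about 2 × 10¹¹ molecules. The 2.2 nmol of polymer nitrogen against 0.36 nmol of phosphate confirms N/P 6, enough to condense the RNA and slow its degradation. Even 0.1% uptake would supply roughly a hundred molecules per cell to a snail with a couple of million cells, each yielding many small interfering RNAs. Delivery will be uneven, but silencing generally develops over one to three days and persists, so day four is a reasonable sampling point.

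That abundance also matters for the assay. Retained RNA survives DNase, and 0.1% of the dose could rival the endogenous transcript if it were reverse-transcribed and amplified. This would mask knockdown, but only if the amplicon lies within the administered sequence, so the usual placement of primers outside that region removes the problem.

With such primers, mean normalised peroxiredoxin mRNA should be lower in the peroxiredoxin group than in the GFP group, which should sit near the water baseline. The reduction will probably be partial, because whole-body RNA includes poorly reached tissues, and its exact size has to be measured.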